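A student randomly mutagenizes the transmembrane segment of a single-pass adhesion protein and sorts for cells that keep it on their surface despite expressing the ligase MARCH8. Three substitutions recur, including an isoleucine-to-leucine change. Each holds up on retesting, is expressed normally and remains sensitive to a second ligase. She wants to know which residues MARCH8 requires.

**1. How do such resistant mutants arise?**
A substitution either removes something the ligase needs or introduces something that interferes, even in a helix that only has to be permissive.

**2. Do her controls distinguish these causes?**
No. Interfering substitutions can also be conservative, reproducible and ligase-specific.

**3. What should she do before claiming a requirement?**
She should replace the whole hydrophobic segment with equally long polyvaline, keep its anchors and flanks, and confirm comparable surface expression. Continued downregulation makes the replaced side chains dispensable. Resistance supports a sequence requirement.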